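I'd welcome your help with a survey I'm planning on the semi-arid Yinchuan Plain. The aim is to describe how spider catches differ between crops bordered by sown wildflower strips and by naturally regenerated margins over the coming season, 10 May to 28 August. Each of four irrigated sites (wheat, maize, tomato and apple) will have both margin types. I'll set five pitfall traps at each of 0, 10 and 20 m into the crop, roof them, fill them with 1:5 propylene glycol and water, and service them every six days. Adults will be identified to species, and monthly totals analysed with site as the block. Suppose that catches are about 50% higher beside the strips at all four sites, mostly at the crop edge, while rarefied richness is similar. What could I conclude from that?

You could conclude that, at these sites this season, ground-active spiders had about 50% higher activity-density beside wildflower strips than beside naturally regenerated margins, mainly at the crop edge, with no evident difference in richness at equal sample size.

Pitfall catches reflect both numbers and movement, which is why activity-density is the right term. That suits your aim of describing catches. Each comparison is made within one site and crop, using the same traps and schedule, so differences among sites do not explain the pattern. Seeing it in all four crops is encouraging, although one site per crop cannot establish crop-specific effects.

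Report the four site-level ratios and an overall estimate with its confidence interval, treating traps as subsamples and months as repeated measures. Show catches at 0, 10 and 20 m separately, since the fading difference indicates how far into the crop the association extends. Similar rarefied richness means the strips are associated with more captures, without detectably more species for a given number of individuals.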